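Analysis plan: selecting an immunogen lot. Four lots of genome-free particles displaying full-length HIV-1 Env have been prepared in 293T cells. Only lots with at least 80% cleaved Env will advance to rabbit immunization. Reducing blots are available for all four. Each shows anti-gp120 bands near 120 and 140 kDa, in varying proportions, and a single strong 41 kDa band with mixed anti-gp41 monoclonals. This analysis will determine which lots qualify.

A hasty analysis would pass every lot by counting both bands as gp120, since neither reacts with the anti-gp41 mixture. Such mixtures can detect free gp41 well and still miss uncleaved gp160, which can migrate near 140 kDa. A lot with equally intense bands would then be scored as fully cleaved when only about half its Env is. We will therefore treat the upper band as probable precursor and assign it before passing any lot.

1. The primary test will be a parallel blot with 2F5 at 2 µg/ml, after confirming that our Env carries its epitope in the membrane-proximal external region. Known gp160 and Env-free particles will serve as controls. Specific staining of the upper band but not the lower, however faint, will support precursor. A blank will be uninformative unless comparably loaded gp160 is detected.

2. Denatured, reduced samples will be digested to completion with PNGase F and probed with anti-gp120. Products near 60 and 90 kDa will indicate gp120 plus precursor, while convergence near 60 kDa will indicate glycoforms. Endo H is unsuitable because it can leave both species near 90 kDa.

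3. Lectin blots at about 2 µg/ml will provide supporting evidence only. GNA should favor a mannose-rich precursor. AAL often favors the lower band but may bind both.

4. If precursor is supported, the cleaved fraction will be lower/(lower + upper), using unsaturated, background-subtracted anti-gp120 intensities. Anti-gp41 signals will not enter the calculation.

5. Lots reaching 0.80 will qualify. Borderline lots will be remeasured, because transfer, antibody binding and gp120 shedding make the estimate approximate. No lot will pass on the strength of an unresolved upper band.

The antibody discrepancy is narrowly documented and unexplained, so these controls must verify it for our Env. Assignments will be reported as probable.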